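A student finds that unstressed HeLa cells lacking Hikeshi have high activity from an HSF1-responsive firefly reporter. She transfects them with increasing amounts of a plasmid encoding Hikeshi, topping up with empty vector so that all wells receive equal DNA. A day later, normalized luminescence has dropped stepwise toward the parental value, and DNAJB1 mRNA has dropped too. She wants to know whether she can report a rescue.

**When can a rescue attempt in these cells mislead?**

It can mislead when Hsc70 is overexpressed without a nuclear localization signal. Stranded in the cytoplasm, the chaperone can increase the light, possibly by stabilizing luciferase.

**Does that apply to her plasmid?**

It does not. She supplied Hikeshi, the import carrier itself, so the cells' own Hsc70 can reach the nucleus again, and she added no surplus chaperone.

**What should she conclude?**

She can read the decline in the usual way and report that restoring Hikeshi lowers HSF1 activity. Her construct needs no redesign.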